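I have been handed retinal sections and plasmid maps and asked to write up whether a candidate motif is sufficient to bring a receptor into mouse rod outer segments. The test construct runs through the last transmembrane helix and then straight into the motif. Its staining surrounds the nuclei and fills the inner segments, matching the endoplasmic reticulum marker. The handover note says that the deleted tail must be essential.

Pictures like these can arise when a cut removes the basic residue securing a helix's cytoplasmic end, leaving even a functional motif stuck in the reticulum. I therefore cannot blame the whole tail yet. I will check the native junction for a lost lysine or arginine, then compare the bare truncation with versions carrying that residue, the motif, and both. If only the combination escapes, the junction was probably hiding the motif's activity. Evidence beyond one receptor is lacking, so I need that test. Meanwhile, I will call sufficiency undetermined.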